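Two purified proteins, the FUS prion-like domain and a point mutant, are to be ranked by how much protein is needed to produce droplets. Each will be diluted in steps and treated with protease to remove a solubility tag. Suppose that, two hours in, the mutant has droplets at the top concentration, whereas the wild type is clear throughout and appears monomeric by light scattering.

**1. Does the mutant have the lower threshold?**

These readings do not establish that. The wild-type domain can remain clear for about 10 hours after cleavage and form droplets at around 12, probably because new droplets are slow to nucleate. Its clear samples could already be above the threshold, and the mutant could simply be faster.

**2. Does the monomer reading strengthen the case?**

It does not. Freshly cleaved FUS domain runs as a monomer even when loaded at a concentration that later condenses. The measurement describes the protein at that moment and does not predict whether droplets will follow.

**3. How should the ranking be made?**

Add 1 µM protease to both series and seal each chamber immediately, because evaporation would raise the concentration. Verify cleavage in separate aliquots after about 30 minutes. Keep the chambers at 20°C and image both proteins 12 hours after protease addition, including the mutant that condensed early. Rank them by the lowest concentration with droplets in those images, and report each value as an apparent threshold at 12 hours.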